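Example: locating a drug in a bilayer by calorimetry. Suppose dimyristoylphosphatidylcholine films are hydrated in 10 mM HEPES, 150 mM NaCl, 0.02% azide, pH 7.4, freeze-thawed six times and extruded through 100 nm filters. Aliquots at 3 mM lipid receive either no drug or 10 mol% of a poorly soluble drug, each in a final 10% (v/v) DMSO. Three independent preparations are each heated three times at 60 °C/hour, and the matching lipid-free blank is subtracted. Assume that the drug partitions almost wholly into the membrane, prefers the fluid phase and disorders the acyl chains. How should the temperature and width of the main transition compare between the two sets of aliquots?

A solute that dissolves better in fluid lipid than in gel stabilises the fluid phase, much as in freezing-point depression. For DMPC, melting near 24 °C with an enthalpy of roughly 25 kJ/mol, 10 mol% of drug gives an ideal depression of about 3 °C if it is wholly excluded from the gel, and less otherwise. Its concentration in the fluid regions changes as melting proceeds, which also spreads the transition.

The additive most likely to interfere is DMSO, which dehydrates phosphocholine headgroups and raises the melting temperature. However, 10% by volume is under 3 mol% of the solvent, so the shift should be roughly a degree or less, and both sets receive it. It crosses the bilayer quickly, so the osmotic imbalance on addition is brief. It could also keep some drug in solution, but your assumption of nearly complete partitioning excludes that. HEPES, salt and azide at these levels do little to this zwitterionic lipid and are likewise matched.

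The handling could hide a very small change in width. Extruded 100 nm vesicles melt less cooperatively than multilamellar ones, giving a peak roughly a degree wide, and scanning at 1 °C per minute adds a little lag. Both apply equally to the controls and are unlikely to conceal broadening by this much drug. Passing through the transition helps the drug equilibrate between leaflets, so compare the second and third scans if the first differs.

You should see a lower and broader main transition with the drug, shifted by roughly 1–3 °C, with a shorter peak and probably a low-temperature tail. The controls should melt around 24–25 °C. That difference can fairly be attributed to the drug disturbing chain packing and favouring the fluid phase, although it will not establish its exact depth in the bilayer.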